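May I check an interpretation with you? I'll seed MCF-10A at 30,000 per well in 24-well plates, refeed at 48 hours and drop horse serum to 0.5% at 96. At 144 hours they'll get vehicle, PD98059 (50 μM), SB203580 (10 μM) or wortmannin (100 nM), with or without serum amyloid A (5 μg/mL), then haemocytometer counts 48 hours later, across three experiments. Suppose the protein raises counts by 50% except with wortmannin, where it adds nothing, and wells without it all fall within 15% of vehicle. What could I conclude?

Two days of inhibitor exposure could kill serum-deprived cells and imitate blocked signalling. However, cancelling a 50% rise requires losing about a third of the cells, whereas the inhibitor-only wells lie within 15% of vehicle. General toxicity would also leave the protein's proportional benefit visible against wortmannin alone, so it is an unlikely explanation.

Wortmannin decays quickly in medium, but it binds PI3K covalently and can block an early, necessary signal. Decay would mainly complicate a failure to inhibit, and 100 nM is reasonably selective.

The cultures will probably be dense after four days of growth, and are then starved for two. Crowding evidently leaves room for a response, but the extra cells could reflect better survival as well as more division.

The supported conclusion is that serum amyloid A increases MCF-10A cell number through a wortmannin-sensitive pathway, most likely PI3K, with no evident requirement for MEK or p38 at these inhibitor doses. Each combination should be compared with its own inhibitor-only control. Calling the effect proliferation specifically would need a measure such as EdU incorporation.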